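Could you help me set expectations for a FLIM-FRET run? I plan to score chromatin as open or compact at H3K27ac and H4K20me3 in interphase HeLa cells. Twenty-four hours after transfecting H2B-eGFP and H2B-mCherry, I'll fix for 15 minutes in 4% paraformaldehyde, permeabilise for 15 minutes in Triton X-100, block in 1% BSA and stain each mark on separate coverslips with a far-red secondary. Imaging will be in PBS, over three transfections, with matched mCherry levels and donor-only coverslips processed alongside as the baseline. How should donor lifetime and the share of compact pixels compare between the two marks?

Let's start with what we are comparing. Closer nucleosomes bring eGFP and mCherry together and shorten the donor lifetime, so we need to ask what else could separate the two marks or shift them against the baseline.

Fixation and the surrounding medium can change eGFP lifetime, but our donor-only cells get the same processing and are also imaged in PBS, so that shift should largely cancel. What might not cancel is a local effect, such as a higher refractive index in dense chromatin. We would roughly expect tens of picoseconds at most from that, and in the same direction as compaction. Applying the same mark masks to the donor-only cells lets us measure it.

We should also ask whether matched mCherry expression means matched incorporation. H2B exchanges faster in active chromatin, so soon after transfection, H3K27ac regions could carry more tagged histone per nucleosome. To reverse the result, that advantage would have to outweigh the tighter packing of heterochromatin. By 24 hours, many expressing HeLa cells will have replicated some or all of their DNA with tagged H2B available, and exchange adds more. We might lose some contrast, but a reversal is unlikely in nuclei with clear chromatin labelling.

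Lastly, the marks sit on separate coverslips with different primary antibodies. The far-red dye overlaps poorly with eGFP emission and is held well away from the donor, so any extra quenching should be minor beside transfer to mCherry.

We should therefore expect a shorter donor lifetime and a larger share of compact pixels at H4K20me3, with H3K27ac closer to the donor-only value and mostly scored as open. As a rough guide, the gap may be several tens of picoseconds to 0.2 ns on a baseline of about 2.2 to 2.5 ns. The distributions will overlap and the percentages will depend on our threshold, but the plan should resolve that ordering.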